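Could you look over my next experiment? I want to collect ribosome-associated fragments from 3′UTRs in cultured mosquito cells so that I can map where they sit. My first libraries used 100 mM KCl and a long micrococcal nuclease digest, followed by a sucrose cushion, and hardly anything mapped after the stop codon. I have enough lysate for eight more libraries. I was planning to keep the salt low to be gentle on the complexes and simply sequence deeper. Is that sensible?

Footprints from 3′UTRs generally withstand high salt, but micrococcal nuclease destroys them sooner than coding footprints. Your long, low-salt digest probably removed much of what you want, and deeper sequencing cannot restore destroyed fragments.

Start with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using about 100 units for 40–60 minutes at room temperature. Think of the salt as a digestion setting. It may protect fragments by slowing the enzyme, though nobody should take that mechanism as established.

Spend your eight libraries on four enzyme doses at each of 100 and 350 mM KCl. For each, calculate 3′UTR reads over all mRNA reads, and assess digestion from gradient traces, fragment lengths and the 18S rRNA read share. Choose the condition that retains the most signal while still yielding monosomes. Expect poor reading-frame information, and do not take these reads as proof of translation.

Findings vary between laboratories, and mosquito cells may behave differently, so let this series show whether high salt and light digestion really help.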